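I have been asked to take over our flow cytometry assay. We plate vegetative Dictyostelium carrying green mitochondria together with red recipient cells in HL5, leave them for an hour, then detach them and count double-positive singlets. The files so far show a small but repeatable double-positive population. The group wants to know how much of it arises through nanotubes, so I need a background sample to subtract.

The customary background would be latrunculin, but in Dictyostelium it adds tubes. I should expect roughly 25 times as many at 10 µM latrunculin B, possibly supported by microtubules, and tubes also form in 5 µM latrunculin A. The cytometer would never reveal this, and my subtraction could go negative.

I will use 50 µM cytochalasin D instead, present throughout the hour at 22 °C. Alongside the cytometry samples, I need imaging dishes with vehicle, cytochalasin D, 10 µM latrunculin B, and both drugs, all matched for DMSO. I will take z-stacks live, since fixation damages tubes, and score about 1,000 cells per condition. Latrunculin alone should show that I can see tubes, while both cytochalasin dishes should have essentially none. The evidence for these doses is thin, so this check comes first.

If it passes, I will subtract the percentage of green-positive recipients in cytochalasin D from that in vehicle. I will call this cytochalasin-sensitive transfer, because engulfment and motility may also fall, and look for mitochondria crossing tubes in movies.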